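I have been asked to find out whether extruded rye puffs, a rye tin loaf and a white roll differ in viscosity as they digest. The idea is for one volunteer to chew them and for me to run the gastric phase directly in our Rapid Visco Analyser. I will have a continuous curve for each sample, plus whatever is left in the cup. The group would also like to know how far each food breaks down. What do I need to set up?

Ordinarily I would load the standard cup and trust the curve, but the paddle drags chewed cereal around that smooth cup without mixing it well. This has only had passing mention, so I cannot say why it happens or which of my foods will be worst.

My first job is a pilot of each food, stopped early, to look for a lump riding on the paddle. If even one drags, I will stick three plastic strips, each 1 × 1 × 50 mm, vertically at equal intervals around the inner wall. With the standard paddle, these baffles cut the narrowest gap from 1.9 mm to about 1 mm. I will then repeat the pilot to confirm mixing.

For the real runs, I will discard the volunteer's first three boluses, measure bolus dry matter for each food and add water to about 25% solids. Next I will add simulated gastric fluid with pepsin and adjust to pH 3, ending with a 1:1 dilution, or about 12.5% solids in 25 ml. Each sample gets 120 minutes at 120 rpm and 37 °C, logged every second.

With baffles, I expect the baseline to drop within five minutes, then stay level or climb to a plateau. I will compare final viscosities, and only against one another, because the geometry is altered.

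I also expect short spikes that fade after about 20 to 90 minutes. They might be large pieces catching between paddle and strip, so their disappearance merely hints at how quickly a food falls apart. It will not give me final particle size, since a food that spikes longer can finish finer. For that, I will neutralise with bicarbonate and wet-sieve the same day on meshes from 3150 to 250 µm.

I will book the pilots first. One dragging food means that all three go in the baffled cup at identical settings.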